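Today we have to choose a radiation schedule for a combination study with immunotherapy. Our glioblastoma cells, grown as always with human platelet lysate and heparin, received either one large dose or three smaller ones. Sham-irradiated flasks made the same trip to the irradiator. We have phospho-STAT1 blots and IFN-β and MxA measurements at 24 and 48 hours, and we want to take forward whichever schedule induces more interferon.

A quick answer could dismiss a useful schedule as inactive, because it assumes that the sham flasks were resting. Platelet lysate can switch on this very pathway in glioblastoma cells, from IRF3 through IFN-β to MxA. Suppose radiation adds ten units to a baseline of one. You see elevenfold induction. Add those units to a baseline of ten and you see twofold. Primed cells might instead overreact, and your shams cannot tell you which is happening. Could we just use less lysate? The signalling is still there at 2.5%.

So we change the supplement. Thaw the cells in the medium they know, and at the first passage split them between lysate and 10% fetal bovine serum, or FBS, without heparin. Give them two or three passages, although nobody knows how long the activation takes to fade.

Next, plate unirradiated cells at equal density in lysate medium, FBS, and FBS plus heparin. Harvest three independent cultures at 24 and 48 hours. Blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA mRNA. Subtract the reference gene Ct to get ΔCt, subtract the untreated FBS ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt). Use that one reference for everything, or every baseline will equal one.

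Go ahead when the FBS baseline stays low across passages, added interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If it stays high, adapt for longer or find stock that has never seen lysate. Bank the cells, repeat both schedules and the shams in one FBS lot, and then choose.

The evidence here is slim, and heparin's part is unresolved. If both media give equally low baselines and similar responses, you may keep the lysate. If you are forced to keep it, use early passages, since growth can falter, and confirm your chosen schedule without it.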